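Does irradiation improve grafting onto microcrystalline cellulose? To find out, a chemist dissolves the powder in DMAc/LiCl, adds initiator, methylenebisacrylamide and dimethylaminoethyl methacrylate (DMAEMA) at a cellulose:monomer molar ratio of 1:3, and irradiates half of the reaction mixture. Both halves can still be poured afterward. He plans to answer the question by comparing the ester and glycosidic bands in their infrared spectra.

The right workup follows from tracing where the monomer goes. Some becomes grafted chains, of mass g. Some remains as monomer or free chains, of mass f. Some is crosslinked into separate PDMAEMA microgel, of mass m. All three contain ester groups, so for cellulose mass c and a response constant a,

R = I(1724 cm⁻¹)/I(897 cm⁻¹) ≈ a(g + f + m)/c.

Precipitating and washing removes most of f. It leaves m, because the insoluble particles become embedded in regenerated cellulose. Removing m as well would leave ag/c, so

R(unseparated)/R(separated) ≈ 1 + m/g.

This quotient can be ten or more, in which case microgel supplies at least nine-tenths of the signal. Irradiation can also increase m, exaggerating its apparent benefit. Since m/g varies, no borrowed factor can correct for it.

The particles measure about 30 µm, whereas the cellulose stays dissolved until water arrives. That difference dictates the procedure for each half.

1. Check for cloudiness, view a drop by dark-field microscopy, and set aside an unseparated portion.
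2. Thin 10 mL to 50 mL with DMAc/LiCl (about 6.6 wt% LiCl), excluding water.
3. Centrifuge at about 1,450 × g for 10 minutes and retain the pellet.
4. Filter the supernatant through a 10–16 µm sinter. If particles persist, dilute more and spin longer.
5. Precipitate the filtrate in about 500 mL of deionized water.
6. Soak this solid, the pellet and the reserved portion separately for about five days, replacing the water every two days.
7. Vacuum-dry each to constant mass and take its spectrum.
8. Compare the halves by separated R, and list microgel mass separately.

The derivation assumes that no cellulose sediments, so the pellet should absorb at 1724, 2769 and 2824 cm⁻¹ but lack the 897 cm⁻¹ band. It also assumes that no fine gel or trapped chains remain. That is not guaranteed, so R is a relative index and cannot establish covalent attachment.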